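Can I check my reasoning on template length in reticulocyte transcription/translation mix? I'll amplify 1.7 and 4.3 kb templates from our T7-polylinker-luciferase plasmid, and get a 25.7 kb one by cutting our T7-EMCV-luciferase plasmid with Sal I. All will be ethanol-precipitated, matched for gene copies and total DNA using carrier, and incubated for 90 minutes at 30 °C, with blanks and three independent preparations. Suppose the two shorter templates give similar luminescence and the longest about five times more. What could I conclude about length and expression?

Your two shorter templates make a fair comparison, since they come from one plasmid. The longest comes from another, so I wonder whether its sequence could account for the difference. It would need to change something that controls yield by several-fold, and the EMCV leader does just that. It is an internal ribosome entry site, which recruits ribosomes without a cap. T7 transcripts in this mix are essentially uncapped, so that leader could readily give five times more luciferase than a polylinker does. Matching gene copies and total DNA won't correct for translation efficiency, and independent preparations will simply reproduce the advantage.

To isolate length, cut the EMCV plasmid into short and long templates with the same expression cassette and downstream end, and compare those at equal copy number.

As it stands, you could conclude that going from 1.7 to 4.3 kb makes little difference, and that the 25.7 kb template expresses well. You couldn't attribute the fivefold gain to length, because the EMCV leader is the likelier cause.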